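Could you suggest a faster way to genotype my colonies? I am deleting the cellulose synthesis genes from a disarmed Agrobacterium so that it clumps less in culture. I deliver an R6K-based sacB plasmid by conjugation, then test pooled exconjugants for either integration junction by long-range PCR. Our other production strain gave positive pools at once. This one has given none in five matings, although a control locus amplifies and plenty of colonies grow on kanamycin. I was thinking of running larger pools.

Plentiful resistant colonies with neither junction suggest that you have no integrants to find. An R6K plasmid cannot persist in this host, and conjugation does not guarantee that it recombines before being lost. Plate the unmated recipient on kanamycin and spectinomycin, since native resistance could explain your colonies.

Then move to a mobilizable, border-free pVS1 donor, whose replication should extend the opportunity for crossing over. Its 1 kb arms should enclose spectinomycin resistance and sfGFP within direct FRT repeats. Its backbone should carry sacB, a second resistance marker, and eforRed, so that you can see when the plasmid merely persists.

Purify about eight exconjugants away from the E. coli and give each a night in drug-free broth to allow plasmid loss. Spread on M9 containing spectinomycin and 10% sucrose. Restreak green colonies, and spend your PCRs only on those that never turn red, priming outside both arms. Finally, remove the cassette with an unstable Flp plasmid, cure that plasmid, and sequence.

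Yields are not established, so keep the cultures separate and see how many deliver a replacement.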